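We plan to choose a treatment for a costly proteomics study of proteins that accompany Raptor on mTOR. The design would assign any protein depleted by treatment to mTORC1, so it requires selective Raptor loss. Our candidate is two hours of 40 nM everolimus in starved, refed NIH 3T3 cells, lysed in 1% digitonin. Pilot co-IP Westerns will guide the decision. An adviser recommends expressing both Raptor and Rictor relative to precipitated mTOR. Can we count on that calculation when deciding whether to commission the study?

Yes. The calculation corrects for how much mTOR each IP captures and shows the recovery of each partner separately, which is what this decision needs. It does not establish whether complexes come apart inside cells, but the proteomics will also measure recovered material.

Under these conditions everolimus lowers recovery of Rictor as well as Raptor, while sparing phospho-AKT S473. Using Rictor as the reference would fix its value at one, understate Raptor loss and build apparent selectivity into the result. We will therefore plan for both partners to fall and use the pilot to size their losses.

**Samples.** Each replicate will contain starved, refed vehicle and refed everolimus cultures. Drug exposure will cover the last hour of a 12-hour starvation and the following hour of refeeding. Because refeeding increases Rictor recovery by around 30%, the starved culture will help separate a prevented increase from a drop below baseline.

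**Measurements.** We will quantify mTOR, Raptor and Rictor in IPs and inputs, together with phospho-S6 and phospho-AKT S473 in those inputs.

**Calculation.** For each partner, relative recovery will equal its ratio to precipitated mTOR with everolimus, divided by that ratio with refed vehicle.

**Quality control.** A proportional fall in mTOR and its partners will prompt a check of capture and extraction. Low Rictor alone will not exclude a sample.

**Interpretation.** Lower ratios will be reported as reduced recoverable association. Signaling will be judged from the phospho-blots, and preserved phospho-AKT will not count as evidence that Rictor recovery is unchanged.

**Decision.** A protein depleted by everolimus could be accompanying either partner, so depletion alone cannot assign it to mTORC1. We will add separate Raptor and Rictor pull-downs to assign complex membership, and commission the proteomics with that revised design.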